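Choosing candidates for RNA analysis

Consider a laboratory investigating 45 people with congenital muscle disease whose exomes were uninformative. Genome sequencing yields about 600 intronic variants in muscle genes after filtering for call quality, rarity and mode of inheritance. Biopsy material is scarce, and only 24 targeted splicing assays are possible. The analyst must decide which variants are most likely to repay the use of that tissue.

The customary approach is to rank by SpliceAI and loosen the threshold if too little emerges. Its weakness is that harmful branchpoint variants may receive small scores or zero, leaving them indistinguishable from the harmless majority.

Location provides an independent way to select them. The analyst compares all 600 variants with combined experimental and predicted branchpoint maps covering 3–100 nucleotides upstream of acceptors. Substitutions and deletions qualify if they affect a branchpoint or either of its two upstream neighbors. With BPHunter, the minimum score is 3 out of 10. Removal of the motif and alteration of position 0 or −2 rank highest, above all in introns with a single branchpoint.

A second search identifies acceptor dinucleotides created between the branchpoint and the authentic acceptor, regardless of strength.

Both classes receive a share of the assays, set by segregation and phenotype, alongside conventional candidates. The final list is never reordered by SpliceAI. Assays must capture exon skipping and lengthy intron retention, and many will be negative. Because sensitivity is not well established, published variants of each class should serve as pipeline controls.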